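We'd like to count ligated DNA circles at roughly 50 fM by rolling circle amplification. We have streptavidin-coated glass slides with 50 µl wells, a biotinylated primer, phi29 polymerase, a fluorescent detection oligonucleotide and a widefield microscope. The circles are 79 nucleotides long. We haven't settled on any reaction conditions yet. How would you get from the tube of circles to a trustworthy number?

Design the method around the fact that each molecule must grow into something visible while fastened to a surface. In any such assay, the shape it adopts is part of the measurement. A tight object is counted once, whereas a straggling one may be counted repeatedly or escape notice.

On your slides, phi29 buffer alone gives the straggling kind, faint and with several peaks, and you would underestimate your circles. The likely explanation is that the DNA sticks down before it can coil, though that is unproven.

The key ingredient is 15% PEG 4000 during amplification. It gives about one bright, round spot per captured circle, and greatly outperforms compaction oligonucleotides.

Capture the primed circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then wash twice. Only about half will bind, so calibrate that loss separately.

For each well, mix 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Incubate sealed and humidified for two hours at 37 °C and wash twice. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer with 10% dextran sulfate, wash, and count at least three fields at 20×.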